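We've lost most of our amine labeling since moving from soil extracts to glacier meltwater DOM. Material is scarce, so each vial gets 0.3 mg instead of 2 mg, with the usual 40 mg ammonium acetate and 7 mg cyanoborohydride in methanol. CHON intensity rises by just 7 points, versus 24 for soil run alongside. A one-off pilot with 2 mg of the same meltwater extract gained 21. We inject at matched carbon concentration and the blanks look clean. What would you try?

I'd scale the reagents down with the sample, along with the solvent and cleanup. Your 2 mg pilot shows that the meltwater DOM labels well, so the trouble comes with working at 0.3 mg.

The likeliest cause is overdosing, since you now have nearly seven times more reagent per unit carbon. Labeling can peak around 10 equivalents of ammonium and 2 of reductant per sample oxygen, roughly your 2 mg recipe, and fall at much higher doses for reasons that aren't clear.

The other candidate is the workup. Residual salts are more concentrated at matched carbon and can suppress product signals. An oversized cartridge can also lose proportionally more of the polar amines. Clean blanks exclude neither. A fixed amount of water or acid carried in with the extract could also matter more at this scale.

Try 0.3 mg of well-dried extract with 6 mg of ammonium acetate and 1 mg of cyanoborohydride in 15% of your usual methanol volume, pipetted from fresh stocks into a tightly capped conical vial. Use a 25 to 50 mg cartridge, rinse thoroughly and elute in about 0.5 mL.

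Test this on soil extract first, comparing 0.3 mg under the current and scaled recipes. Also take a 0.3 mg portion of a finished 2 mg reaction through your usual cleanup. If that portion loses its labeling, the cartridge step is responsible. The best dose may differ for meltwater, so try half and double if you can spare the material.

If miniaturizing fails, pool meltwater extracts to 2 mg and accept fewer replicates.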